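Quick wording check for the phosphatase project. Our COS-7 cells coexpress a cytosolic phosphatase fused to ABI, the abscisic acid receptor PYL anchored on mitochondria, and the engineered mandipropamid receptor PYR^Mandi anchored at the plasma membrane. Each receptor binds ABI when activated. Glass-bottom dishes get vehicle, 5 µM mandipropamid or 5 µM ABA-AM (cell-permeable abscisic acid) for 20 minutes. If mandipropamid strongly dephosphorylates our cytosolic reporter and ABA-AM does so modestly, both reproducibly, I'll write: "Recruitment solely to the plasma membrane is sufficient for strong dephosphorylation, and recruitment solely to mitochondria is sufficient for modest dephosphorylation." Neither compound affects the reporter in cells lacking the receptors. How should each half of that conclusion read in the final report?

The word carrying the weight is "solely", because it turns a statement about which compound we added into one about where the phosphatase went. We have to ask what else would give a strong response to one ligand and a modest response to the other. Direct effects on the reporter, including those of the released ester byproducts, are covered by the receptor-free cells. Background activity from free phosphatase is present in vehicle too. Neither control tells us which receptor a compound uses when both are available.

Could mandipropamid be activating mitochondrial PYL? That is unlikely, since it is structurally unrelated to abscisic acid and needs an extensively remodelled pocket to act. The native receptor lacks those changes. Even a little mitochondrial recruitment would struggle to explain the strong response when the cognate ligand for that site gives only a modest one.

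The reverse is harder to dismiss. PYR^Mandi was built from an abscisic acid receptor, and although its mutations should greatly weaken binding of the original ligand, we have no evidence that they abolish it under our conditions. ABA-AM is cleaved to a charged acid that can accumulate inside cells, so 5 µM in the dish does not cap the internal concentration. If plasma membrane recruitment is very effective, a small amount of it could produce the entire modest response, with mitochondria contributing nothing. That would be just as reproducible, and would also disappear without receptors. Visible mitochondrial recruitment would not exclude it, whereas removing PYL alone would test it directly.

Keep the first half, which I am fairly confident in: "Recruitment solely to the plasma membrane is sufficient for strong dephosphorylation." The second should read: "ABA-AM causes modest dephosphorylation in cells expressing both receptors; a contribution from plasma membrane recruitment has not been excluded." Cross-activation is an unproven risk, so before claiming mitochondrial sufficiency, we should confirm that ABA-AM does nothing in cells expressing the phosphatase and PYR^Mandi without PYL.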